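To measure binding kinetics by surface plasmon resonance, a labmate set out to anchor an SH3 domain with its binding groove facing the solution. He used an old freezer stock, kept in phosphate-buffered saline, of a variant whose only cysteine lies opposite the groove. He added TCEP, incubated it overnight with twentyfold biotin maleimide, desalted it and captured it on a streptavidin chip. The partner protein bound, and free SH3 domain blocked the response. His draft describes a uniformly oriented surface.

The sensorgrams show that some captured protein is active, but they do not establish its orientation. Streptavidin captures biotin wherever it is attached. If the old stock contained disulfide dimers that withstood TCEP, the long incubation could have biotinylated lysines and the amino terminus, producing many orientations that still bind and respond to competition.

The missing step is a nonreducing SDS gel before conjugation. He should compare the untreated stock with aliquots given TCEP or 10 mM DTT for 30 minutes at room temperature, then choose conditions that eliminate the band at double the monomer mass. TCEP often works, and there is little evidence on how widely it fails, so this variant needs its own test.

After reducing the batch, he should desalt thoroughly to keep DTT from quenching the reagent. He should immediately add fivefold biotin maleimide for two hours at room temperature near pH 7.4 and then remove the excess. Cysteine-free domain treated identically should barely be captured. Intact mass can count biotins, but the claim about orientation requires tryptic peptide mapping with tandem mass spectrometry showing biotin on the cysteine alone.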